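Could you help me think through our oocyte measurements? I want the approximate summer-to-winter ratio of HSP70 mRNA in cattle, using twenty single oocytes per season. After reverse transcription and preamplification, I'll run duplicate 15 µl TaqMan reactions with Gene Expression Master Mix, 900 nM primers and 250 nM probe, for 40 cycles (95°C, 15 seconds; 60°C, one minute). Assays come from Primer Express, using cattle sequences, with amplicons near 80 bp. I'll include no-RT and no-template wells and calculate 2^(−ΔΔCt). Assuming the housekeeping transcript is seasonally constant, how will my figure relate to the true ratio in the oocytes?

The main inducible HSP70 genes lack introns, so the assay can also amplify genomic DNA. However, an oocyte carries only a few copies of each gene against probably hundreds or thousands of transcripts, and your no-RT wells would reveal any meaningful contribution. Consistent biases in reverse transcription and preamplification affect both seasons alike and cancel in ΔΔCt, while 80 bp TaqMan amplicons normally come close to doubling each cycle. With a constant reference and winter as the calibrator, your figure should approximate the true summer-to-winter ratio, with uncertainty coming mainly from variation among the twenty oocytes in each group.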